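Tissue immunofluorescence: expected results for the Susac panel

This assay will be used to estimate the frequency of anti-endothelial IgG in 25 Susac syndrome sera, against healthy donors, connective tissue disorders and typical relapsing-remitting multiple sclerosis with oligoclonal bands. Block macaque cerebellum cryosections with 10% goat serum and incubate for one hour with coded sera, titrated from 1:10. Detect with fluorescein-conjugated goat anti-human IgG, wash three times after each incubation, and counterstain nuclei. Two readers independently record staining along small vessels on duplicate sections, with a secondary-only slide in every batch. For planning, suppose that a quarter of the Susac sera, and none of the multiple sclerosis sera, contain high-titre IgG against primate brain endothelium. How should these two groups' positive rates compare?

If this comparison came out wrong despite clean secondary-only slides and agreeing readers, I would suspect that real serum IgG had bound something we mistook for the endothelial target. Neither check establishes what an antibody recognises.

My first thought is aquaporin-4, because astrocytic endfeet wrap microvessels closely enough for their staining to look endothelial. To erase the expected difference, though, several of the multiple sclerosis sera would need to contain these antibodies. They belong to neuromyelitis optica spectrum disorder and are very rare in typical relapsing-remitting disease with oligoclonal bands. They also tend to stain the pia and the granular layer, which helps to identify them. An occasional connective tissue disorder serum might carry them, but that would not affect these two groups. A cell-based aquaporin-4 assay would settle any suspicious pattern.

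I also wonder about serum-dependent background at 1:10, where nonspecific IgG or blood group antibodies might outline primate vessels. That could plausibly add some weak positives, but it should affect both groups similarly and mostly fade on dilution. It would need to persist at high titre in a sizeable share of controls to hide the contrast, which is unlikely. Cross-reaction of the conjugate with macaque IgG left in vessels is a different matter, since the secondary-only slide would reveal it.

I therefore expect the Susac group to have the clearly higher positive rate, at about 25%, or roughly six of 25 sera, against zero or close to zero for multiple sclerosis. A few sera in either group may stain weakly at the lowest dilutions, so I would report endpoint titres and set the positive threshold using the healthy donors. The separation should be cleanest at high titre, with most Susac sera still negative.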